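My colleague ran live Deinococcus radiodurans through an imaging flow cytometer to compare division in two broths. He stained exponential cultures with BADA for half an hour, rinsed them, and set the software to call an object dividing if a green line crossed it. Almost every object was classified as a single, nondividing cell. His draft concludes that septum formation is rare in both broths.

The conclusion does not follow, because the classifier seeks a line that this stain is unlikely to produce. In living D. radiodurans, such a pulse colors the exterior wall but essentially misses septa, including growing ones. Two sisters can therefore pass as one cell on any instrument.

He should repeat the run with 15 µM Nile Red added for the last 15 minutes and score partitions in the membrane channel. He should first examine an aliquot by microscopy to confirm red-only septa, then check that the cytometer resolves them.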